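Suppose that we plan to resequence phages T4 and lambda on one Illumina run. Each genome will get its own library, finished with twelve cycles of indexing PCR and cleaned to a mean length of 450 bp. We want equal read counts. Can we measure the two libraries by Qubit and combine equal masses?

Reads follow the number of library molecules, which is proportional to mass divided by length. Equal masses therefore work if both samples are measured and sequenced alike.

Native T4 DNA, with its glucosylated hydroxymethylcytosine, breaks that condition. Pooled by Qubit before library preparation, it takes roughly two to three and a half times its share with single-stranded ligation and nearly vanishes with multiple displacement amplification.

After twelve cycles, however, almost every molecule is a copy containing ordinary cytosine. Thus nM = (ng/µL × 1,000,000)/(660 × 450) holds for both libraries. Combine equal Qubit masses without correction.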